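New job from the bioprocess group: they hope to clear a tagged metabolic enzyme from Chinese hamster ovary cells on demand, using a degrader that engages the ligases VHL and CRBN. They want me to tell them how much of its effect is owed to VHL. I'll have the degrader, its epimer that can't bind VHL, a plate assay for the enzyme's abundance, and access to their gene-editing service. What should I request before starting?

A quick comparison of the two compounds could make me dismiss a ligase that matters. With AB3067, another VHL/CRBN degrader, the epimer is the stronger compound in HEK293 cells, yet the parent is tens of times weaker there without VHL. Whether our hamster system does likewise is an open question.

I'll request a matched VHL knockout and run both compounds in it, alongside wild type. The epimer comparison counts only if their knockout curves coincide. My answer will be the unchanged degrader's half-maximal concentration in the knockout divided by its wild-type value.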